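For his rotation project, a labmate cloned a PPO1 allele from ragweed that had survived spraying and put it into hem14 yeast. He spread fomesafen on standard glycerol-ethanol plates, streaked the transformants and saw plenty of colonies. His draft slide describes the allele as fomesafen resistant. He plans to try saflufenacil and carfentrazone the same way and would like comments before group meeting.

The slide's claim does not follow from the colonies. Fomesafen is a powerful PPO inhibitor, yet yeast carrying a sensitive enzyme can grow on 500 µM at either acidic or near-neutral pH. The reason is unknown. Unless he can suppress a strain carrying wild-type ragweed PPO1, he must settle this question with isolated enzyme or whole plants.

The other two herbicides each need their own medium, with doses that may be several hundredfold above the enzyme IC50. He should try 500 µM saflufenacil at pH 3, acidifying the agar after it has been autoclaved and cooled. Carfentrazone loses activity at that pH, so he should try it at 100 µM and pH 6.

Neither recipe is a proven optimum. He should halve and double the doses on wild type at both pH values until he finds conditions that leave almost no growth. Only then should he compare alleles, using about four independent transformants and untreated plates matched for pH and DMSO. An empty-vector strain should fail even on the untreated plates.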